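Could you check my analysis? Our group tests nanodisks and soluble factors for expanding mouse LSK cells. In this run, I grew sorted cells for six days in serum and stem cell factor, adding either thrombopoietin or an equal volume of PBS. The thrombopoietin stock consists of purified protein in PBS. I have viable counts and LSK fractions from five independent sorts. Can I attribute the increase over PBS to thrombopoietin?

Yes, PBS is the right comparison. Attribution becomes harder when a factor arrives on phospholipid/apoA-I nanodisks, because those particles alone can raise total and LSK counts, even without detectable β-catenin stabilization. Your stock contains only thrombopoietin and PBS, so these cells never encountered disks, and you already have the matching vehicle control.

Multiply each viable count by its LSK fraction. For both total and LSK numbers, divide the thrombopoietin value by the PBS value from the same sort, and run a paired comparison across the five sorts.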